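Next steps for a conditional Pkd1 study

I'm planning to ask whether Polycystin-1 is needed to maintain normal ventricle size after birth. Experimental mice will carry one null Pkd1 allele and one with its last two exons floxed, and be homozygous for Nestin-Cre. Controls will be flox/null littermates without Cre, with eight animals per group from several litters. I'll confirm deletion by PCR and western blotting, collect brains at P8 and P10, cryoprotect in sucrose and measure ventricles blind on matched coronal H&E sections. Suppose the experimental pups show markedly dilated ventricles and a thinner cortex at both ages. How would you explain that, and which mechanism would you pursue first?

My first thought is ependymal cilia, since Polycystin-1 could plausibly influence their orientation and hence cerebrospinal fluid flow. But when I line up the genotypes, I see two differences between the groups: the experimental pups lose Pkd1, and they also carry a double dose of Nestin-Cre, while the controls have none.

That matters in this tissue. High Cre levels damage DNA at cryptic recombination sites in dividing neural progenitors, reducing proliferation and increasing cell death. Homozygosity for Nestin-Cre can produce a small brain, thin cortex and hydrocephalus without any floxed gene, and it also makes any insertion-site disruption homozygous. The severity depends on the line, but it can be large enough to account for the entire phenotype. PCR and western blotting would confirm deletion without showing that deletion caused the dilation.

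I also wonder about timing. Nestin-Cre becomes active around mid-gestation, so even a true Pkd1 effect at P8 and P10 could reflect faulty development. That alone prevents a conclusion about postnatal maintenance.

So I couldn't attribute this result to Polycystin-1, and the first mechanism I would pursue is Cre toxicity, with progenitor loss thinning the cortex and enlarging the ventricles. Pkd1 loss may contribute, but this comparison cannot separate the two. I would examine Nestin-Cre homozygotes with wild-type Pkd1, measuring ventricles and staining embryonic cortex for γH2AX and cleaved caspase-3. I would also rebuild the experiment around hemizygous Cre, comparing flox/null pups with flox/+ littermates carrying the same Cre dose and checking for germline recombination. If dilation persists only in the flox/null pups, I would then pursue ependymal ciliary polarity, beating and aqueduct patency. To test maintenance itself, I would induce deletion after the ependyma has matured, for example with Foxj1-CreER, using Cre-matched, tamoxifen-treated controls.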